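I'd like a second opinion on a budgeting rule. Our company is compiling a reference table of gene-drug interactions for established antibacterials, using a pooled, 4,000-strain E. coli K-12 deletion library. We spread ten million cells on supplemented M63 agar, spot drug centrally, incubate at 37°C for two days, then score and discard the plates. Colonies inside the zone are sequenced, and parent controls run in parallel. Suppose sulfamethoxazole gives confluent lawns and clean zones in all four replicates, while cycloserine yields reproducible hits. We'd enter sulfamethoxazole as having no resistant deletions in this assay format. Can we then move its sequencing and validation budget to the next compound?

Sampling seems adequate. Ten million cells gives about 2,500 per strain, so even a zone covering a small part of the plate should test most strains many times, and four replicates make bad luck unlikely. Supplements can antagonise sulfonamides, but clean zones show that the drug is working, and confluent lawns show that the medium supports growth. The cycloserine hits confirm that the library and recovery process can deliver mutants.

What cycloserine cannot establish is whether two days is long enough for a different drug. It kills through the cell wall, whereas sulfamethoxazole mainly stalls growth by restricting folate synthesis. A clear sulfonamide zone can therefore still contain living cells. A deletion that partly relieves the block, or reduces folate demand, might grow there only slowly, particularly on a minimal base and with a fitness cost of its own. Such a strain could be invisible at 48 hours and form a colony several days later. All four replicates would miss it for the same reason, and discarding the plates removes your chance to find out.

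Your wording about assay format is defensible if it includes the time limit, but reallocating the money treats the search as finished. I think late colonies are a substantial possibility, though I can't promise them, and checking costs little more than incubator space.

I would hold the budget for about another week. Keep the sulfamethoxazole plates and parent controls incubating, protected from drying, and rescore them through day seven. If colonies emerge, restreak them on fresh drug beside the parent before sequencing, since late growth can also reflect a fading gradient or spontaneous mutation. If the zones stay clean, or nothing passes that retest, enter the negative with its incubation time and move the money.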